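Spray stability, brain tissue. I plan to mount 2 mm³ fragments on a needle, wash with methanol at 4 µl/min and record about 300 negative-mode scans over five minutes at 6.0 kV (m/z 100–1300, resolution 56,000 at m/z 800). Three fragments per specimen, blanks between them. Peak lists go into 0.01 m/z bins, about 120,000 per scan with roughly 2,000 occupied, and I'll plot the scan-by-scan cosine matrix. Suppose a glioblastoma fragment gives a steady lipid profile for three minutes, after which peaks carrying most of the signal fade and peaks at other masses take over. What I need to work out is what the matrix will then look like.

Cosine similarity skips the mean subtraction used in Pearson's correlation, so could a shared positive baseline make the early and late scans look alike? Only about 2,000 of 120,000 bins are occupied, which makes the mean tiny. The mean can account for at most 1/60, or about 1.7%, of a scan's squared length, and for less when a few peaks dominate. The two measures will therefore agree to within about 0.02, far too close to alter the pattern.

The matrix will show a bright square covering roughly the first 180 scans, with similarities near 1. If the new profile settles, the last 120 or so will form a second bright square along the diagonal. The off-diagonal rectangles comparing early with late scans will be dark, because their dominant peaks occupy different bins, with any residual similarity coming from persistent peaks. An abrupt changeover will give a sharp boundary at three minutes, and a gradual one a graded transition. If the late profile keeps evolving, its square will narrow into a diagonal band.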